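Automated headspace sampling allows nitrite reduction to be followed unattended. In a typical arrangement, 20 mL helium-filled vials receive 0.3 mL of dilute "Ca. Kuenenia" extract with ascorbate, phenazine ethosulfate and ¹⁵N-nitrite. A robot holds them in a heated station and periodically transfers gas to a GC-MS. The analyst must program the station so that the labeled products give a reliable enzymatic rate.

Most analysts would first switch on the station's agitator, expecting it to drive off inhibitory NO. Yet shaking can depress activity in these extracts, and NO should escape a millimeter of liquid within minutes unaided. Disable agitation, retain the large headspace, and hold the vials at 30 °C in darkness for two to four hours. Calculate turnover from NO + 2 × N₂O + 2 × N₂, including dissolved gas. The shaking penalty is unexplained and thinly documented. To check it, run both settings with enzyme-free blanks, and enable the agitator only if it improves the corrected rate.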